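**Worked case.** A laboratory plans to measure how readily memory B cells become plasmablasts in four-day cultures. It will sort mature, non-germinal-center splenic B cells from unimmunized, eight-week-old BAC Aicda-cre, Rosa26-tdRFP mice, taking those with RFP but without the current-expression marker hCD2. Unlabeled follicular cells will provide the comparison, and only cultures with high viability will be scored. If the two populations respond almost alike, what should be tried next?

Death after sorting is the familiar suspect, but the viability requirement already deals with it. The weaker point is that the groups are distinguished by a single marker, assumed to belong only to the target. When a marker has additional sources, the measurement blends them with the one intended. Thus the dye QUMA-1, which picks out folded RNA structures in human cells, also lights up DNA in malaria parasites and exaggerates their RNA signal.

The additional source here is B cell development. Precursors can express enough Aicda to activate the reporter while remaining hCD2-negative, and excluding transitional cells leaves their labeled naive descendants. In young, unimmunized mice these can be most of the "memory" sample. Similar responses would then be wrongly taken to show that memory confers little advantage.

Before changing the stimulus, test this explanation, because it does not hold in every laboratory. In each mouse, measure the labeled fraction of transitional T2 cells, b, and of mature non-germinal-center cells, f. With stable labeling and equal survival, b/f approximates the developmental share. Then repeat the cultures using labeled IgM⁻IgD⁻ cells, ideally confirmed as IgG⁺ or IgA⁺. Some genuine memory will be excluded and yields will fall, so combine spleens to fill the wells.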